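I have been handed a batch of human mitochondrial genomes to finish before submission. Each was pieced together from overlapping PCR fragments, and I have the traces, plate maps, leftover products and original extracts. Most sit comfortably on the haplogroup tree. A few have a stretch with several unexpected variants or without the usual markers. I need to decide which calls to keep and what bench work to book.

My instinct is to rerun each strange stretch and keep whatever comes back. But what would that prove? Only that this piece belongs to this extract. Everything around it could be somebody else's. I expect the strange piece to be the intruder most times, and I have no good figure for the reverse, so I must test for it.

I'll begin at my desk, listing differences from the reference, picking the closest lineage and marking gains and absences. Then I'll look for another lineage that accounts for them, including in our own samples. Without recombination, a change of lineage at a fragment's edge suggests a handling error.

To prioritize, I'll count coding indels and transversions as 3, ordinary coding transitions as 2, coding hotspots and ordinary control-region changes as 1, control-region hotspots as 0.5, and unstable control-region repeat lengths as 0. With private variants set aside, each lineage gets a conflict total, and the smaller is my score. I'll follow up from 3 and strongly suspect a mosaic from 6. Low scores won't clear short fragments, close relatives or sparsely sampled lineages. One recurrent substitution means little, and the same oddity in unrelated people may be a sequencing artifact.

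The essential booking is new PCR on both sides, from the original extracts. The leftover products stay in the freezer, since any swap is already in them. I need the complete odd fragment with its overlaps, and distinguishing sites in at least one majority fragment, or in all of them where DNA is plentiful.

I'll place each result on the tree separately. An odd fragment that converts to the reconfirmed majority gets replaced in full, because patching sites could hide a larger exchange. A majority that changes means sequencing that genome over. Private variants stay when both sides repeat and suit one lineage. Two lasting lineages send me after contamination or nuclear copies.

Before submitting, I'll recheck markers and raw overlap reads, then search for donors, including near-identical genomes, and see whether the swap went both ways.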